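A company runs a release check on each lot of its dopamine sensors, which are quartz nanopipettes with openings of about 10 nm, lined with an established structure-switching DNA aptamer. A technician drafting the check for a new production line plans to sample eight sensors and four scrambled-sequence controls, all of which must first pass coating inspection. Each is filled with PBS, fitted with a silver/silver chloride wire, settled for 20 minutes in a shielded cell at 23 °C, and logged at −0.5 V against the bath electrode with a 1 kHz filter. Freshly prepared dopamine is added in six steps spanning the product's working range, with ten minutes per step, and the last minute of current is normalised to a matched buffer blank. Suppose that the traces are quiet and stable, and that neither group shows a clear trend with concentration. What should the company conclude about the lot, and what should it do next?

Noise is unlikely to have hidden a response. A 10 nm pipette in PBS should pass roughly a nanoampere at 0.5 V, so a change of a few percent is tens of picoamperes, easily resolved in a quiet one-minute average. The whole run passes only a few microcoulombs, too little to exhaust a properly chlorided wire. Dopamine oxidises at neutral pH, but fresh additions and ten-minute steps should distort a curve rather than erase it. Salt screens charge within about a nanometre, yet aptamers several nanometres long occupy much of the opening, so their rearrangement should still affect conduction.

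The sustained bias is harder to dismiss. Half a volt is about twenty times the thermal voltage, and much of it falls within a few hundred nanometres of the tip. With the interior negative, it draws positively charged dopamine inward and could saturate the aptamers at the lowest step. It could also hold the DNA and surrounding ions in a state where binding changes the current very little, since charged conical pores behave differently at opposite polarities. Early saturation would leave a constant offset from the blank, whereas an insensitive state would leave none. Neither is certain, but either could make good sensors show no trend.

Inactive aptamer from the new line could also pass coating inspection and give flat traces. The scrambled controls cannot separate these explanations, because they should be flat in every case. Nothing in this draft check shows that it can recognise a working sensor.

The lot should therefore be held as unverified, without being declared defective. The check should be repeated on fresh samples alongside sensors from a known responsive lot, replacing the continuous hold with brief sweeps between −0.5 and +0.5 V at the end of each step. If only the reference sensors respond, the lot fails. If both meet specification and the scrambled controls stay flat, it can be released, and if neither responds, the fault most likely lies in the check.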